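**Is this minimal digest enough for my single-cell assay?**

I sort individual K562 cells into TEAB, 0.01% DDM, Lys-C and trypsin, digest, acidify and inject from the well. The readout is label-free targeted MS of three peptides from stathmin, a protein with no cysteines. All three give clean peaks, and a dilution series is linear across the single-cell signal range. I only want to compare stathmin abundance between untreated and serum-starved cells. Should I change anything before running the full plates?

Your preparation is fine for that question.

The usual concern with such a bare mix is that cysteine peptides remain in disulfides or oxidize and are never identified. In whole-proteome work, that is a reason to include DTT, skip alkylation and let acidification preserve the thiols. Even there, labs report uneven benefits, so you would check against wells without DTT.

Your only target has no cysteines, however. There are no disulfides to open in it and no cysteine peptides to recover, so carry on as planned.

Distribute both conditions across each plate, include blanks, and keep digestion time constant. Randomize the injections and run a pooled digest periodically to track drift. Integrate the same fragment ions for each peptide in every cell, confirming retention times and ion ratios. Check that the three peptides agree before combining them, and flag values below your quantification limit. Record cell size too, since starvation can change it. Finally, compare the conditions across independent cultures, treating each culture as a biological replicate.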